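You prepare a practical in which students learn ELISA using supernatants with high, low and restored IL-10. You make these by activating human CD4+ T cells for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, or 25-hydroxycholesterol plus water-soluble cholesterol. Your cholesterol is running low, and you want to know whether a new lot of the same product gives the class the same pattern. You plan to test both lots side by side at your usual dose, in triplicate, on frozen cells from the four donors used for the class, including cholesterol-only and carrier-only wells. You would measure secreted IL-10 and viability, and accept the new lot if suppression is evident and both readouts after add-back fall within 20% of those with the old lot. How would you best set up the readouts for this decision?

The students will only ever see the supernatants, so the most relevant IL-10 measurement is their own ELISA at their usual dilution. Saturation could make two different lots look alike, which means the high and restored samples must fall within the standard curve. I see little benefit in normalizing to cell number or adding intracellular staining, since concentration in the tube is what makes the practical work.

Water-soluble cholesterol is mostly methyl-β-cyclodextrin by weight, and lots can differ in how much cholesterol it holds. Unloaded cyclodextrin extracts cholesterol from membranes, and it can also bind 25-hydroxycholesterol. That complicates the mechanism of rescue, but I only need the same pattern from both lots. Testing them side by side within each donor, with cholesterol-only and carrier-only wells, should expose a difference that matters.

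Does it matter how I measure viability? A tetrazolium assay such as MTT would be convenient, but its signal depends on metabolism and on how cells handle the formazan product. Cholesterol loading alters the export of that formazan and can lower the reading without killing cells, while 25-hydroxycholesterol restrains the growth of activated T cells. The signal would therefore mix survival with the sterol effects I am deliberately producing. I could mistake healthy suppressed cells for dying ones, or reject a usable lot because it delivers slightly more cholesterol. An ATP assay avoids formazan but still depends on cell size and metabolic state.

Counting cells that exclude a dye is much closer to what I want to know. If cyclodextrin damages membranes enough to admit the dye, that is real injury and should count against the lot. I am fairly confident that this comparison will catch any difference large enough to spoil the class, although four donors cannot establish fine equivalence.

At 36 hours, I will collect the supernatants for the class ELISA, keeping readings within its range, and count live and dead cells from the same wells by dye exclusion. I will then apply the planned acceptance rule donor by donor.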